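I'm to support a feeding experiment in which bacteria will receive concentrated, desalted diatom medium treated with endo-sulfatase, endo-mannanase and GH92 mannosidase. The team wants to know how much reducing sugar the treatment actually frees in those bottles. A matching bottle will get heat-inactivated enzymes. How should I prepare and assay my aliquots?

Pre-existing sugar is no worry, since the matching bottle lets me subtract it. But crude material is meeting enzymes, and its other contents can suppress them, just as undiluted sheep swab extracts can inhibit PCR and hide infections.

These enzymes can indeed fail on exudate, possibly because of other sulfated glycans. If I were asking whether 6-sulfated mannan was present, a negative would be inconclusive without anion exchange. But that error requires treating released sugar as a measure of polymer. Here released sugar is itself the question, and if inhibition leaves none, none is correct.

I'll sample the bottles as they are, run PAHBAH reducing-sugar assays, and report the difference. I won't measure free mannose, because the product is mostly mannose-6-sulfate unless an exo-acting sulfatase is added.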